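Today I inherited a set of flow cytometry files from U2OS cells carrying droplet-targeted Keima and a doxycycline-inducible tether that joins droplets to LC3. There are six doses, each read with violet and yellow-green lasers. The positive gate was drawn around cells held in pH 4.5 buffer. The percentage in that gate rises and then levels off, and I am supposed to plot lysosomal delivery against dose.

That plateau could reflect fading sensitivity. Heavy lipid delivery can weaken lysosomal acidification, keeping cells outside a gate drawn at pH 4.5. I need to image sister wells at every dose and identify droplets enclosed by LAMP1 in three dimensions. With one imaging cutoff, I will measure positive fractions among enclosed (s), free (b) and all (p) droplets, then plot (p − b)/(s − b), using enclosure alone if s nears b. That formula cannot correct per-cell flow percentages. I will also check surface LAMP1 and medium triglyceride, because exocytosis could flatten the curve too.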